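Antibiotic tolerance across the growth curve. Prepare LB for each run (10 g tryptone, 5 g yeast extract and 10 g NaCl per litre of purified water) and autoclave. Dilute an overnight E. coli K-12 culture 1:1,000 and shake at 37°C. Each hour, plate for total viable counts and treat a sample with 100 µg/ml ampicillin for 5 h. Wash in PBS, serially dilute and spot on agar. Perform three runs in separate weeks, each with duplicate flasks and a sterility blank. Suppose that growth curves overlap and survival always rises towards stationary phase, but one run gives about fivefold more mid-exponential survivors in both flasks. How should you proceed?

Both flasks agree, so I am looking for something shared within that run. Duplicates use the same broth and presumably the same overnight culture, which means their agreement cannot clear either. The blank only tells me that the medium was sterile.

My first thought is the LB. Tryptone and yeast extract are undefined, and heating and storage alter the nutrients available. E. coli exhausts its preferred substrates in LB successively, with its physiology changing well before growth visibly stops. Would overlapping curves exclude a meaningful difference? They would not, because survivors are a tiny minority. A rise from 0.01% to 0.05%, for illustration, would be invisible in total counts. Since ampicillin kills growing cells, a modest shift in when a few cells slow down could readily produce fivefold more survivors.

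The inoculum is another candidate. An older overnight culture can contribute more cells that are slow to wake, and a 1:1,000 dilution does not eliminate them. That would show as an excess already present in the earliest samples, whereas a broth effect would more probably emerge during growth. I would also plot survival against cell density, since a small timing offset matters where survival climbs steeply, although closely overlapping curves limit that explanation.

I would keep the unusual run and report the rise towards stationary phase as reproducible, while treating the mid-exponential level as dependent on conditions. Broth variation is my leading suspect, but these data cannot prove it. I would test one overnight culture in separately prepared broths side by side, including the suspect batch if any remains, and cross this with inocula of different ages. For the definitive measurements, I would use a defined medium such as MOPS glucose, or one filter-sterilised LB batch stored in the dark, with fixed inoculum age and sampling at matched densities.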